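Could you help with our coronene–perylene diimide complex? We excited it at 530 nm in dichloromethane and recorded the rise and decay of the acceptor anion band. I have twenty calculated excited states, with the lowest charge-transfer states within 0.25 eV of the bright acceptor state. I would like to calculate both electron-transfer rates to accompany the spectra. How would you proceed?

Most people would start with two-state fragment charge difference, trusting the remote ground state to stay uncomplicated. That usually gets separation couplings within threefold either way. For recombination, however, the gap multiplies contamination from nearby excitations, and couplings can overshoot 30- to 100-fold even when purity looks reassuring.

Build one donor-minus-acceptor charge matrix covering your excited states and the ground state. Diagonalize it, apply that rotation to the Hamiltonian, and rediagonalize each neutral and charge-transfer block. Use the elements linking blocks in your rates. Not every lab sees this effect, so extend the state list and check against your anion kinetics.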